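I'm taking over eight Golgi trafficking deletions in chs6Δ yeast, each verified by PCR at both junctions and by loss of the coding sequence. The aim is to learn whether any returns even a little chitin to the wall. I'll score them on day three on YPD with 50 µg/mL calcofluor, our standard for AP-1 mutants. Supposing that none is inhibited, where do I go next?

The obvious worry would be faulty deletions, but the PCR checks dispose of that.

What bothers me more is using a standard set by a conspicuous effect to look for slight ones. A signal that falls short of the detection limit reads as absent. An antibody for one variant of the receptor CD16A works well on donor cells, yet can make engineered cells seem to lack that variant, probably because they display so little.

AP-1 mutants are my bright donor cells. A dimmer suppressor could grow normally on these plates, and I'd abandon a real lead.

I can't rescue it reliably with 100 µg/mL on YPD, which can also inhibit trafficking mutants that make no more chitin. My next plates will be synthetic complete, still at 50 µg/mL. Each litre gets 100 mL of 0.7 M potassium phosphate, pH 7.0, after cooling and before the dye. I'll include chs6Δ apl6Δ as a weak positive and chs6Δ apl1Δ for nonspecific inhibition, then measure chitin in anything reproducibly dye-sensitive.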